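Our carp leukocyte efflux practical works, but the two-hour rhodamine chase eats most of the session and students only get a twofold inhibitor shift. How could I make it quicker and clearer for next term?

Try a warmer chase first. If you currently run it at 15 to 20°C, the pumps will be slow, and carp cells generally tolerate 26 to 28°C well. Before term, compare your usual temperature with 25 and 28°C, sampling at 0, 30, 60 and 120 minutes, and pick the shortest chase with good separation and viability above 90%.

For the class itself, I would do the following:

1. Load the cells just before the session and hold them washed on ice. Start with about 0.5 µM rhodamine 123 for 30 minutes, since heavy loading can slow clearance and quench the signal.

2. Have students start the chase by diluting at least tenfold into prewarmed medium in a water bath, which warms the cells promptly and limits reuptake.

3. Keep inhibitor present throughout the chase, using about 5 µM cyclosporin A or 10 to 20 µM verapamil. Include vehicle and an ice-held tube to show full retention.

4. If you use a cytometer, gate lymphocytes separately and compare medians, because subsets with little efflux dilute the shift.

Twofold may be near the limit for these primary cells. If warming doesn't help, start the chase before students arrive, or try 30 minutes of calcein-AM uptake at 0.25 µM with and without inhibitor, which needs no chase.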